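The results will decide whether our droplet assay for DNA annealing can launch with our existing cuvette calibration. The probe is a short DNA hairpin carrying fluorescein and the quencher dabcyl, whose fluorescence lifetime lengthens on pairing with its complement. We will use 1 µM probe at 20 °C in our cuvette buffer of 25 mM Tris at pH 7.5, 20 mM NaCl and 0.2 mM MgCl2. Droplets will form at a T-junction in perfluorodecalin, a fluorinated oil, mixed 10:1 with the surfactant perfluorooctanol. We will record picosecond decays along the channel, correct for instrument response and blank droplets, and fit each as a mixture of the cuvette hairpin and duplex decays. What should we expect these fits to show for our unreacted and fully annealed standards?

Our two reference decays will transfer only if the probe has the same states in droplets as in the cuvette. Perfluorodecalin dissolves plenty of oxygen, but air-equilibrated oil leaves the water near its usual quarter millimolar. Even diffusion-limited quenching would then shorten a four-nanosecond lifetime by only about one percent, much as in the cuvette. Fluorescein also responds to pH, but perfluorooctanol is far too weak an acid to shift 25 mM Tris.

Dabcyl deserves more thought, because it is a hydrophobic aromatic group as well as a quencher. Its contact with fluorescein helps to keep the closed hairpin dark and stabilises the stem end. Perfluorooctanol supplies a surface of small alcohol groups, without the polyethylene glycol layer that normally keeps biomolecules away. Dabcyl could settle into that surface, separating from fluorescein or fraying the stem. With only 20 mM NaCl and 0.2 mM magnesium, repulsion between the strands already makes fraying easier, although the DNA's charge also works against adsorption.

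Is there enough surface to matter? Taking a droplet 100 micrometres across as an example, 1 µM gives about 300 million probes and 30,000 square micrometres of interface. That is 100 square nanometres each, enough to accommodate a large share of them, and circulation keeps bringing them there. Any loosened hairpins would emit with a longer lifetime, which our fit could only assign to duplex. Blank droplets contain no probe and cannot correct this. The true duplex already holds its labels apart, so it has much less quenching to lose.

The main risk is therefore that the unreacted standard reads as partly annealed, perhaps increasingly along the channel, while the annealed standard stays close to its cuvette value. I think this is more likely than not, though its size is uncertain. We should hold the launch until both standards have been measured in droplets along the channel, and change to a polyethylene glycol fluorosurfactant and recalibrate if the hairpin decay shifts.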